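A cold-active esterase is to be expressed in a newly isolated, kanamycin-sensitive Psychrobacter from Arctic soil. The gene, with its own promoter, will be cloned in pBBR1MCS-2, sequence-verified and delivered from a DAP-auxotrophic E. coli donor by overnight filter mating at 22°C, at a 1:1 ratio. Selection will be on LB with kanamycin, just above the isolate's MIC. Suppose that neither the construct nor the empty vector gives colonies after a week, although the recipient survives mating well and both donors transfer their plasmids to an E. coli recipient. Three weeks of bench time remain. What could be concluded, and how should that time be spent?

Failure of the empty vector means that esterase toxicity is not needed to explain the blank plates. Good recipient survival argues against killing by the donor or by 22°C, and transfer to E. coli shows that both donors can mobilize their plasmids. Kanamycin is already just above the MIC, leaving little room for gentler selection.

Those controls, however, demonstrate plasmid establishment only in E. coli. In the isolate, DNA must enter, escape restriction, replicate and express resistance, and failure at any step looks identical. The supportable conclusion is that this vector gave no detectable transconjugants under these conditions. Nothing follows about esterase expression or the strain's general tractability.

The tempting response is to vary mating ratios, times and recovery periods. That could help if transfer is merely rare, but both plasmids share one replicon, and its broad host range does not guarantee replication in a new Psychrobacter, although results in this genus vary between laboratories and the unmodified vector does work in at least one strain. If it cannot replicate, every optimized mating will fail with equally healthy controls, at a week per round. Restriction is also a risk, although it often reduces conjugation without abolishing it. Poor marker expression is possible, but this resistance gene works in many genera and little activity should be needed at this dose. Replication is thus a leading suspect, though unproven, and the next mating should vary the backbone.

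The first week should go to parallel matings with whichever other mobilizable kanamycin vectors can be obtained promptly, ideally an RSF1010 derivative and a shuttle vector with a Psychrobacter origin. Include a kanamycin mini-transposon on a suicide vector, which needs no replication in the recipient. Confirm any colonies by PCR for the marker, since selection so near the MIC can admit spontaneous mutants.

If a plasmid establishes, move the esterase into it in week two, then mate and assay in week three. If only the transposon succeeds, entry and selection work, and the gene should be delivered to the chromosome that way. If nothing succeeds, leave the barrier recorded as unresolved and use the remaining fortnight to express the esterase in E. coli at low temperature.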